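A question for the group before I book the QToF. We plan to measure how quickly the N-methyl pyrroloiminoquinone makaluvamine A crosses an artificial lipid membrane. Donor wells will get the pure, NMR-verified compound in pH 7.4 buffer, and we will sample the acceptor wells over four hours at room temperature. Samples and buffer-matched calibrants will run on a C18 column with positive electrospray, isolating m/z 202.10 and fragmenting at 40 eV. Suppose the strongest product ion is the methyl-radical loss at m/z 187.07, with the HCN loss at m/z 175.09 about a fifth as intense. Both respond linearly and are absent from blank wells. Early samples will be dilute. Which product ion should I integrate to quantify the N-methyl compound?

The donor starts with pure, NMR-verified makaluvamine A, so an isomer supplied with the sample is unlikely. In pH 7.4 buffer it can remain dissolved, stick to the plate, enter the lipid or reach the acceptor. Adsorption and membrane retention would affect apparent permeability, but would lower both product ions equally and cannot favour either transition.

Chemical conversion would matter if it created something else at m/z 202.10. An artificial membrane has no enzymes, and four hours at room temperature near neutrality offers no plausible route for moving the methyl group to another nitrogen. Demethylation would give a precursor fourteen units lighter. Hydrolysis of the amino group would give one about a unit heavier, distinguishable by accurate mass and probably retention. Neither should masquerade as the parent.

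The acceptor sample then passes through C18 and the electrospray source. Buffer salts could suppress ionization, but the calibrants are matched, and chromatography should separate most salt and any leached lipid from the analyte. Any remaining suppression acts before fragmentation, so changing product ions would not fix it.

In the collision cell, the precursor divides between methyl-radical loss and HCN loss. Radical loss from an even-electron ion can look suspicious, but it is reasonable for a conjugated N-methyl system that can stabilize the resulting radical cation. At fixed collision energy, standards and samples should branch alike. Methyl loss need not uniquely establish the methyl position, because the starting identity is already known. Both channels are linear and absent from blanks, leaving no evident selectivity benefit to offset a fivefold sacrifice in signal. That signal matters most in the dilute early wells.

I would integrate m/z 187.07 from the 202.10 precursor, using a narrow accurate-mass window at the standard's retention time. I would keep 175.09 as a qualifier wherever it is strong enough to measure, and make sure the lowest calibrant reaches the earliest sample concentrations. I am confident that this is the right quantifier for the experiment described.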